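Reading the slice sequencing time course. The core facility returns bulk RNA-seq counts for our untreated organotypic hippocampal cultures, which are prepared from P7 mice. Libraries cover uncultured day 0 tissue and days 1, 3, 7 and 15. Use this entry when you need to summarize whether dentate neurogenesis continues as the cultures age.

Each library merges RNA from every cell, hiding which stage supplied it. In culture, NeuroD1 totals can persist for two weeks despite roughly 90% less granule cell production.

1. Follow DCX and Hes5, because they track the decline, whereas NeuroD1's usefulness in vivo does not carry over.
2. Compute 100 × normalized count/mean day 0 normalized count, because later baselines miss the early drop. Expect approximately half by day 3, then 20–30%.
3. Verify with BrdU/Prox1 cell counts, since these tentative, qPCR-based expectations understate the loss.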